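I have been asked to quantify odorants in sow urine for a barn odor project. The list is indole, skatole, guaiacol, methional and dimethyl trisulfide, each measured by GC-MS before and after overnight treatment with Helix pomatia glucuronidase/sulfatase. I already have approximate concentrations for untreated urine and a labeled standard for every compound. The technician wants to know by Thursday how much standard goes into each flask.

My first thought is to add extra standard only for compounds with familiar conjugates. But structure is a poor guide here. In human urine, this treatment can raise methional roughly tenfold and dimethyl trisulfide roughly fifteenfold, although neither has an obvious conjugation site. If sows are similar, spiking for no change would put both above a calibration spanning analyte-to-standard ratios of 1:5 to 5:1.

I need two mixtures, then. Each untreated spike will be concentration × urine volume, and each treated spike will be untreated concentration × urine volume × fold increase. For a first pass I will borrow the human factors, including about three for skatole and several hundred for indole and guaiacol.

Those factors rest on little evidence and may not carry over to pigs. I will run several individual sow urines both ways, adding standards after incubation, and use my own ratios to bring each spike near 1:1. Enzyme-only and enzyme-free incubations will help me check surprises. I will describe any extra sulfur odorants as released or formed by treatment, since I cannot name their precursors.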